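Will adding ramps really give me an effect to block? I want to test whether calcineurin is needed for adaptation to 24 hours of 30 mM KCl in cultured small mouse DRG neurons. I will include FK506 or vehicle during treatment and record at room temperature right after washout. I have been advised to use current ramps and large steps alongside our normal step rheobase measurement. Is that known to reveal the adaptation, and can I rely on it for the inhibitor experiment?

Yes, it reveals the adaptation under those conditions. KCl-treated small mouse neurons need more ramp current to fire and give fewer spikes to large steps. Step rheobase mostly fails to show a clear difference, so using it alone could leave you with no apparent effect for FK506 to block. Whether calcineurin is involved is what your experiment has to establish.

1. Divide each preparation into four groups: normal medium and KCl, each with vehicle or FK506. The drug-only group tells you whether the inhibitor changes firing by itself.
2. Keep the interval after washout short and matched. A day back in normal medium reverses the rise in ramp rheobase, so a delayed group could look protected.
3. From −60 mV, run 1 s ramps and 1 s steps in every neuron, advancing by 10 pA as far as 1 nA.
4. Count spikes at one, two, three and four times that neuron's step rheobase. Expect KCl to lower the counts at three and four times. Note the actual currents too, because a drug that shifts rheobase also shifts what you inject.
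5. Treat a failure to fire on ramps as data. Confirm that the cell spikes to a step, and report the fraction for each group. Expect roughly half of the KCl-vehicle cells to fail, along with a minority of controls. Excluding them throws away a large part of the effect you want to block.
6. Compare ramp rheobase with failures entered as 1 nA, stating that the size of the rise depends on this limit. Repeat with responders only, where the KCl effect remains clear in mouse.
7. Test directly whether the KCl effect is smaller with FK506 than with vehicle, accounting for cells that share a preparation. A smaller effect would support a role for calcineurin.

Run the whole sequence in all four groups, with ramp rheobase including failures as your primary outcome.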